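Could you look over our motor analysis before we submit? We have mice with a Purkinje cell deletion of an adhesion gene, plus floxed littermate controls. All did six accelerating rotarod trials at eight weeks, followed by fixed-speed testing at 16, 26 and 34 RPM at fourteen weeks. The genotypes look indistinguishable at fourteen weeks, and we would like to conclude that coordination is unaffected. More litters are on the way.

The usual approach treats matching latencies as normal coordination, but earlier practice, even shared equally and on another protocol, may let mutants hide a deficit at every speed.

Keep your next litters off the rod until fourteen weeks, then run the fixed speeds first. Alternatively, challenge your current mice with unfamiliar rapid reversals, repeating the familiar test that week. Impairment only in naive mice or during reversals suggests compensation.

Evidence for masking is limited, so assume neither outcome. If you submit now, state that the mice had six previous trials and that compensation cannot be excluded.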